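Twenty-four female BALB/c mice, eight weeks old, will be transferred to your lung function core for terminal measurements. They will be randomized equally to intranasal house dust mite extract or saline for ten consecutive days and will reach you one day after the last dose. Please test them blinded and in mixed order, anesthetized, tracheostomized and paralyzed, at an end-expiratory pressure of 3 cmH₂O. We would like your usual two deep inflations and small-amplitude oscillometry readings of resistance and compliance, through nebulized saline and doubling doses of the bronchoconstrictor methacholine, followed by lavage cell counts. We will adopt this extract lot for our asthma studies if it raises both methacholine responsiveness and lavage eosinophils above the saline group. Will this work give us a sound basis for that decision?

Ten consecutive days of house dust mite is a short exposure, so I first wonder whether the response will have developed. Allergic T cell priming takes about five to seven days, leaving several doses to act as challenges. BALB/c females respond well, and a day after the last dose suits both eosinophilia and hyperresponsiveness. Eosinophils are normally around one percent of lavage cells or less, while an active extract usually brings them to tens of percent. Any variation in fluid recovery after methacholine is small beside that gap.

The deep inflations could matter, because stretching relaxes airway muscle and reopens closed airways. However, two inflations mainly give every lung the same starting volume history, and methacholine then builds fresh constriction over several doses. The small oscillations are at or below the size of a normal breath, so they should leave most of that constriction intact. An end-expiratory pressure of 3 cmH₂O is about a tenth of full inflation pressure, enough to limit collapse without splinting the airways open.

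Anesthesia, paralysis and tracheostomy remove breathing effort and the nose from the measurement. The paralytic acts on nicotinic receptors in skeletal muscle, whereas methacholine acts directly on muscarinic receptors in airway smooth muscle, so the response of interest remains available in both groups.

That leaves numbers. With twelve mice per group and a scatter of perhaps 30% in peak resistance, the standard error of the difference is about 12% of the mean. A useful lot should raise the response by half or more, which is roughly four standard errors. Losing two mice per group during surgery would barely change that. Requiring both endpoints costs little power because the eosinophil difference should be so large, and blinded testing in mixed order keeps nebulizer drift from favoring either group.

I am confident that this design gives you a sound basis for deciding on the lot. Please go ahead as planned.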